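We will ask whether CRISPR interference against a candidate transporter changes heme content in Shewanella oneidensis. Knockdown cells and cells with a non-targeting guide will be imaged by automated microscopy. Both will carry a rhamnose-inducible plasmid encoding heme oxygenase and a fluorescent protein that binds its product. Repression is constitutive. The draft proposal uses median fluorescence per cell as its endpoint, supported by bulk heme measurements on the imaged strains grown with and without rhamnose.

**Primary endpoint.** We will replace the draft endpoint with the knockdown-to-control ratio of chemically measured heme in cells carrying the empty reporter vector.

**Rationale.** A heme oxygenase sensor can reverse a genotype comparison. With it, the Pseudomonas aeruginosa ΔphuUV mutant has a chemically real heme deficit, even uninduced, whereas without it the mutant has a surplus. If that reversal arises from strains tolerating heme consumption unequally, a transporter knockdown could be vulnerable too. Imaging more cells would not expose the problem, and cultures lacking rhamnose cannot be assumed free of oxygenase, because promoters leak.

**Groups.** Each guide will be combined with three conditions: empty vector, uninduced reporter and induced reporter. All six groups will retain the interference machinery. We will grow four independent cultures per group with the same medium, heme supplement and harvest time.

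**Measurement.** Every culture will be assayed by heating a sample in oxalic acid and reading porphyrin fluorescence. We will subtract the signal of an unheated portion and normalize to biomass. Pyridine hemochrome will provide a secondary measurement. These assays can disagree in direction, and should they do so, we will report the effect as undetermined.

**Calculation.** Within each condition, we will divide mean knockdown heme by mean control heme and calculate a confidence interval, treating the culture as the unit of replication. Each reporter ratio will then be compared with the empty-vector ratio. A match between the two reporter ratios alone will not count as validation. Any additional target gene will receive its own comparison.

**Decision.** If all three ratios agree, we will use microscopy for further work on this knockdown under these growth conditions. If the reporter clearly changes the size or direction of the difference, we will state the transporter's effect from the empty-vector cultures alone.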